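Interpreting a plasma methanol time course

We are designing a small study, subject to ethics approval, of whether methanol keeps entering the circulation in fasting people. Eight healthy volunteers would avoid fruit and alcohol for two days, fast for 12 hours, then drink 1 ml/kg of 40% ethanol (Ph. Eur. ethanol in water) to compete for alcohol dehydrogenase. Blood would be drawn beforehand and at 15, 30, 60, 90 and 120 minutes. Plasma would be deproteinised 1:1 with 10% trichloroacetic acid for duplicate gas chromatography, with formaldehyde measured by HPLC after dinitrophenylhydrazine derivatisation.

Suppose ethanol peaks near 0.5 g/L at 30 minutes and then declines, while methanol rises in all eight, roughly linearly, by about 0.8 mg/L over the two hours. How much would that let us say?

Ethanol can carry traces of methanol, so the first thing to check is whether the drink could supply the rise. The Ph. Eur. limit is 200 ppm by volume. Your dose contains 0.4 ml of ethanol per kg, giving at most about 0.06 mg of methanol per kg. Spread through roughly 0.6 L/kg of body water, that adds about 0.1 mg/L, only an eighth of the increase even at the limit. The timing also disagrees: ingested methanol would be absorbed alongside the ethanol and level off at around 30 minutes, whereas yours keeps climbing for another 90. The drink cannot explain the result.

Ethanol at 0.5 g/L is about 11 mM, and it should remain at several millimolar through two hours, enough to suppress most methanol oxidation by alcohol dehydrogenase. A linear rise is what you would expect when a steady input continues and its main removal route is blocked. Seeing it in all eight, against their own baselines, is convincing.

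You could conclude that methanol keeps entering the circulation in fasting people from a source within the body, and is normally kept low by ethanol-sensitive clearance. Accumulation is about 0.4 mg/L per hour, or roughly 15–20 mg per hour in a 70 kg adult, an approximate lower estimate of input because some elimination continues. That source includes both human metabolism and gut microbes, which this design does not separate.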